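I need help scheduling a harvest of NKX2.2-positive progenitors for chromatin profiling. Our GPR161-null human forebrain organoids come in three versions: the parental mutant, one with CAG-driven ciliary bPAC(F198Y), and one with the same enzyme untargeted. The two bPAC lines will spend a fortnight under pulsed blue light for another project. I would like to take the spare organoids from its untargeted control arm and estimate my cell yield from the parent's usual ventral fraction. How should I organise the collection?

Grow the parental mutant for this harvest, because the spare organoids will yield fewer ventral progenitors than your estimate predicts. In GPR161-null human forebrain organoids, prolonged activation of strongly expressed bPAC reduces NKX2.1- and NKX2.2-positive cells even when the enzyme stays in the cytosol. The untargeted arm is therefore receiving a dorsalising treatment, and the cells you did recover would come from treated tissue.

Work out how many NKX2.2-positive cells the profiling requires. Divide that by the number you normally recover from one parental organoid, and set up your parental cultures accordingly.

Tell whoever runs the other project as well, since using that arm as a negative control could hide a real effect of ciliary bPAC. They should measure each construct against its own dark cultures. To check the untargeted line, they can light it beside the parent for the full fortnight and count NKX2.2-positive cells. A lower fraction than the parent's means it is not inert.

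Book your chromatin preparation around a dedicated batch of parental organoids.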